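An assay without added ATP is meant to show whether an enzyme needs that fuel. One shortened DNA-unwinding enzyme works regardless, probably because it brings bound fuel through purification. The check is to dialyse it for longer, which lets small molecules escape, and retest it with and without ATP.

A calcium-free rinse is meant to show whether an ion channel recovers from calcium exposure. One human channel seems never to do so, probably because lingering traces hold it inactive, since a more rigorous rinse allows some recovery. The mechanisms differ, but each experiment's zero may not be zero.

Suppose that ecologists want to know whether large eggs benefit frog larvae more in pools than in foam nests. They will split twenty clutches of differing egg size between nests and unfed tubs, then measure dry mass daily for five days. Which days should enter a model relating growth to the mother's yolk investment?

Here the doubtful zero is food. Tubs can hold microbes and debris beyond the reach of nest dwellers, so growth credited to the mother may partly come from the water. That would overstate the return on yolk in pools. And whereas an enzyme can be cleaned and retested, emptying a larva's gut leaves any food-built tissue behind.

The guts should therefore decide which days count. On limited evidence, larvae in clean-looking water can be full of foreign material and producing feces by day two, while their siblings remain crammed with yolk. Add samples at the split and within the first day, and examine both groups from below, scoring yolk, ingested matter and feces separately. Fit the yolk model only to ages before ingestion, and describe later differences as growth that may draw on both sources.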